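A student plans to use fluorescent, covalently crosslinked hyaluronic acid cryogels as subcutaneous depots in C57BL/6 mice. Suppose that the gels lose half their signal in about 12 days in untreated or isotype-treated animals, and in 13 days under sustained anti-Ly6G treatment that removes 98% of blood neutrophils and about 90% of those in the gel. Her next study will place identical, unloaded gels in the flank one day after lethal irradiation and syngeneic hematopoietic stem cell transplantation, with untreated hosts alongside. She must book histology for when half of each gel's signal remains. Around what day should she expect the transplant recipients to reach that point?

The natural reading is that neutrophils hardly matter. Removing most of them moved the halfway point by only a day, so transplant recipients, whose best known early deficit is neutropenia, might also be expected to reach it around day 12 or 13.

For the gels to last much longer, irradiation would have to remove something that anti-Ly6G spares, and it does. Covalently crosslinked hyaluronic acid should be broken down largely by enzymes and oxidants from infiltrating cells. Antibody treatment leaves monocytes and macrophages available to do that work, along with a tenth of the gel's neutrophils. Lethal irradiation interrupts the supply of neutrophils and monocytes together. The depletion result therefore shows that most neutrophils are dispensable, but does not show that degradation is independent of the marrow.

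Resident skin macrophages and fibroblasts survive irradiation relatively well, and tissue injury could add some oxidants. However, a newly placed gel starts without cells and is populated mainly by recruitment from blood. Leukocytes remaining on the day after irradiation will soon dwindle, and an unloaded gel contains no growth factor to speed their replacement. An initial plateau in signal fits these circumstances better than normal decay.

The length of that plateau depends on engraftment. Useful myeloid output after a stem cell transplant generally takes about two to three weeks, coming sooner with a large whole marrow graft and later with purified stem cells. Adding the usual 12 days or so of degradation once cells become available gives roughly 26 to 33 days.

She should expect half signal at around day 30 after implantation, against day 12 in the untreated hosts. A substantial delay is likely, although the date is an estimate that could be off by a week either way. The recipients' histology is best booked provisionally for day 30 and confirmed from their fluorescence at about day 21.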